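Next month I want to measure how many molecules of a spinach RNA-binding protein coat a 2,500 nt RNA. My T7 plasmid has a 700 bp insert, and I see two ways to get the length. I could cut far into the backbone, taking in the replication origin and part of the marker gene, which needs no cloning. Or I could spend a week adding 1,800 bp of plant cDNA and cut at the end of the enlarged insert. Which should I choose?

A quick protein-per-RNA figure from the backbone template could assign one length to two different RNAs. Both my RNA molarity and my assumed binding space per molecule would then be wrong.

The concern is the origin. T7 transcripts can end inside one even where no terminator is marked. On a pJET1.2 derivative, roughly half do, and the effect also occurs on at least one other plasmid. For my vector and its origin orientation, it is a risk I would have to check.

That check would mean cutting just before the origin and at two places beyond it, then comparing DNase-treated transcripts on a denaturing gel. A shared short band mapping within the origin, replaced by a slightly shorter run-off with the early cut, would point to it. Run-off alone would clear the template.

Since my whole measurement rests on length and I can afford the week, I'll enlarge the insert. I'll cut completely before the origin, check the RNA for stops introduced by the new cDNA, and start binding assays with a single-band preparation.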